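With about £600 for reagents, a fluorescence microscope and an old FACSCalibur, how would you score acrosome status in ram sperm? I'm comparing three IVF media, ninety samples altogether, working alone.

I'd use FITC-PNA and propidium iodide (PI) on the FACSCalibur. Both, plus ionophore, should fit your budget.

Pilot each medium first, since motile sperm agglutinate in IVF media and get gated out, biasing comparisons. If viability falls well below motility and you see clumps microscopically, switch all samples to fixable viability dye, then 2% paraformaldehyde, 1% Triton X-100 and FITC-PSA in Accumax, washing between steps. Reacted cells are then dim. Confirm this disperses ram sperm. Otherwise:

1. Run all three media together for each ejaculate, staggering staining in batches of six.
2. Dilute to 2 million sperm/ml in 500 µl. Add PNA (1 µg/ml) and PI (5 µg/ml) for ten minutes at 37°C.
3. Set compensation with unstained and single-stained sperm. Include a positive control given 10 µM A23187 for 30 minutes.
4. Collect 10,000 sperm unwashed, using FL1 and FL3.
5. Report viability and the PNA-positive percentage of live cells.

If the cytometer proves unreliable, stain ethanol-fixed smears with FITC-PSA and score 200 cells blind, accepting that you lose the viability measurement.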